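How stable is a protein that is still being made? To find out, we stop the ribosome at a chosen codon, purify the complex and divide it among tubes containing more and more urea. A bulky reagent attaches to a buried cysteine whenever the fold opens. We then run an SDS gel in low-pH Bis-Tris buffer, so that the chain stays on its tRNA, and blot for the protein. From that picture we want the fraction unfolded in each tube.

Before you measure anything, be ready for the peptidyl-tRNA band to sag. Samples incubated at intermediate urea concentrations can run faster than the urea-free sample, even though all of them went into SDS. Copy one box across the blot and you may miss signal. Read the sag as unfolding or cleavage and you will describe an event you have no evidence for.

So run the series once with no labelling reagent, and find the band in each lane. Take some of each sample after its incubation, add RNase A, and run that too. With the tRNA gone, the chains should form a level row, which tells you the shift needed the tRNA. If they don't, investigate incomplete digestion, proteolysis or gel distortion.

Why does it happen? Perhaps RNA structure changes, or perhaps ribosome disassembly matters. Neither is established, and the evidence comes from one protein system, so let your own control show you the size and range.

Then return to the labelled samples, follow the bands lane by lane, and calculate labelled over labelled plus unlabelled. Your folding information is in that ratio.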